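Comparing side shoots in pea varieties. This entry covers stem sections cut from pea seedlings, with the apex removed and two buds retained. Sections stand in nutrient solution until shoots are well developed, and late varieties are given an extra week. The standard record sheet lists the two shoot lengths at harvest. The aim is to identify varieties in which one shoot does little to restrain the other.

Record when each shoot grows before calling any variety weakly competitive.

1. Measure both shoots daily. Equal harvest lengths can result from growing together, or from one shoot dominating, stopping and being caught. Existing sheets showing even pairs need a repeat with a time course.
2. Set an activity threshold between slow and rapid growth on your pea curves. The Arabidopsis value, about 2.5 mm/day, may not transfer. Count inactive sections separately.
3. Graph upper against lower length for each section, connecting the days. A diagonal track supports weak competition. A track that hugs an axis before swinging toward the diagonal suggests strong inhibition and later release.
4. Tally these patterns by variety, and check on time plots whether the second shoot started as the first slowed. Such handovers occur in some Arabidopsis lines, but their frequency in pea is unknown.
5. Rank by final longer length divided by combined length only where handovers are absent. Catch-up can drag this ratio from above 0.9 to nearly 0.5, and an extra week does not ensure comparable stages.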